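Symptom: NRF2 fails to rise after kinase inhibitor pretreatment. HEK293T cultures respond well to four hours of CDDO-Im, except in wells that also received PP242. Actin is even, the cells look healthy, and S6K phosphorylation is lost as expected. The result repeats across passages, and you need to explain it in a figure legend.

Likely cause: PP242 is acting off-target, which would repeat just as reliably. Although NRF2 is unstable, its induction in this line can survive Torin1, rapamycin and starvation.

Action: Test those three beside PP242 and vehicle, each with and without CDDO-Im. Dose Torin1 to suppress phospho-S6K and phospho-4E-BP1 as deeply as PP242 does, then compare each normalized NRF2 gain with vehicle's. A shared block merits genetic follow-up. Findings are few and differ among laboratories, making this check necessary. Until then, write, "PP242 prevented induction, possibly independently of mTOR."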